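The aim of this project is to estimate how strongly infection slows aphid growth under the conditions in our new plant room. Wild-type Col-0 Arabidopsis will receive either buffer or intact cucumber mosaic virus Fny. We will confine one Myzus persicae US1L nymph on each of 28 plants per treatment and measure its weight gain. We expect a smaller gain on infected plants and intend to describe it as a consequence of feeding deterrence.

**Basis for interpretation.** Weight gain becomes an unreliable guide to feeding when silencing-deficient dcl2/4 plants are used to equalize intact and 2b-deleted virus. Both infections hold back growth in that host, although only the deletion deters the aphids. Work of that kind calls for mock and both viruses in both genotypes together, with titer checks, feeding recordings and recovery measurements, all judged against intact virus in Col-0.

Our only infected treatment is that reference itself. US1L aphids on Col-0 carrying intact Fny are already known to ingest less phloem sap and to recover on healthy hosts. Weighing is therefore sufficient for this project.

**Procedure.**

1. We will raise all plants as one batch, assign inoculations at random and intermix the treatments on the shelves.
2. We will confirm infection in the virus-treated plants and its absence in the mocks.
3. Each nymph will be weighed on a microbalance at one day old and confined on its assigned plant. Starting with 28 allows a few losses while retaining at least 24 per treatment.
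4. Each nymph will be reweighed after five days. Dead or missing insects will be reported by treatment.
5. Relative growth rate per day will be calculated as (ln final weight − ln initial weight)/5.

**Analysis.** Each plant and its aphid will count as one replicate. We will plot the individual rates and compare the two means with Welch's t test. The main result will be the infected mean minus the mock mean, with its 95% confidence interval.

**Reporting.** The report will state that growth was the measured quantity and that its interpretation rests on the established behavior of this aphid clone with this virus and host. We will proceed with the two-treatment weighing assay and attribute reduced growth on infected plants to feeding deterrence.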